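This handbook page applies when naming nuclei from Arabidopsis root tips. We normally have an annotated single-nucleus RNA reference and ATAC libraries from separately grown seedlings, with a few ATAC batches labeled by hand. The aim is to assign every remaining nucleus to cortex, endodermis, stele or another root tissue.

1. Integrate counts with unsupervised GLUE. Adding an RNA-label classification loss rarely helps integration methods and tends to reduce GLUE's accuracy, including on shared types.
2. Assign labels afterward by polling 30 RNA neighbors per nucleus, because this cannot disturb the alignment.
3. Judge any supervised variant on held-out, hand-labeled ATAC batches, since neater RNA clusters do not establish better transfer. This advice comes from human and mouse data, so checking roots is worthwhile.
4. Match seeds and polling, and switch only if average per-type recall rises beyond rerun variation, because smaller gains may be chance.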